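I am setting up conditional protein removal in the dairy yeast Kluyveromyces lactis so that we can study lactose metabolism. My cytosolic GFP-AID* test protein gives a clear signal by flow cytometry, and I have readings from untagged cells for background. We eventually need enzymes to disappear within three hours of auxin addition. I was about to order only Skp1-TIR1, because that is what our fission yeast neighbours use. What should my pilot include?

The fluorescence you measure reflects a balance between reporter production and removal, and the receptor can drive removal both before and after auxin arrives. Its design therefore affects the starting level as well as the decline.

Tethering Skp1 does not reliably strengthen removal. It helps in fission yeast, but in S. cerevisiae it can slow depletion while protecting a baseline that plain TIR1 lowers by roughly a third. That evidence is limited and the mechanism is unknown, so neither ranking can be assumed for K. lactis. Order both receptors.

1. Express each from the same medium-strength promoter in your reporter strain, and retain a receptor-free version.
2. Subtract background and determine leak without auxin as 1 − F(receptor)/F(no receptor).
3. Try 1 mM NAA in early log phase on all three strains, checking that this species tolerates it. The receptor-free culture reveals signal changes caused by treatment alone.
4. Track F(t)/F(0) for at least three hours in independent cultures.

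Keep whichever design leaks least while meeting your deadline, then repeat the check with each real enzyme.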